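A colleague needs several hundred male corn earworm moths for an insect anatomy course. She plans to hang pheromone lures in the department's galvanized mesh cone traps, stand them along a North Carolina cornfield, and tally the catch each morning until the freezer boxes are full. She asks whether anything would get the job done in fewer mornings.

The detail that stands out is the bare metal. These males find traps partly by eye despite flying after dark, and beside North Carolina corn, a white covering brings in more of them. She might get about half again as many or nearly double. Fivefold is possible, but what produces it is unknown, so she shouldn't schedule around it. She should wrap some traps, cone and collector alike, in white or yellow cheesecloth, rotate them with bare ones for six nights, and convert the rest if a wrap keeps winning.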